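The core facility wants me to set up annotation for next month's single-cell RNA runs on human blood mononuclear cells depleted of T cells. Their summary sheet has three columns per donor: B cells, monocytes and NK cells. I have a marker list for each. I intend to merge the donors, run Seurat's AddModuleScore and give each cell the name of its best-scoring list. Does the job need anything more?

I'll be comparing scores across signatures, so I should think about when that goes wrong. Seurat takes its controls from expression bins, and in blood the widest bin, at the top, leaves highly expressed markers badly matched. Lists end up with different baselines. Between close relatives, such as naive, intermediate and memory B cells, this is enough for the memory list to come first in all three. If those were my columns, I would use Adjusted Neighborhood Scoring, which fits the controls to each marker's average expression.

But the sheet asks for B cells, monocytes and NK cells. These are distinct types, each with markers that are strongly expressed in it and largely silent in the other two. The real differences outweigh the baseline shifts, and ordinary scoring separates them well. Nobody is asking me to subdivide any of them.

So the plan stands. I'll run AddModuleScore on the merged, normalized data, assign each cell its highest-scoring type and fill in the counts by donor.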